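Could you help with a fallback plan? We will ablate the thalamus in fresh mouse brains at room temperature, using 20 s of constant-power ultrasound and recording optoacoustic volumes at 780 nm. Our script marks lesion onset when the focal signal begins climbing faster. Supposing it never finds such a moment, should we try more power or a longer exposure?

Both options take the script's silence to mean undamaged tissue, although it watches a product of several changing factors. If one factor grows while another shrinks, the event you want may bend the trace the opposite way from the one you expect.

Your signal multiplies absorption, local light dose and the efficiency of converting heat to pressure. Warming improves that efficiency, but coagulated brain scatters more, which probably cuts the light at the focus. You could make a good lesion, score it as a failure, and then overtreat the next brain.

Reanalyse before changing the dose. At 780 nm, coagulation in brain can appear as a downturn during heating, even in the first half of the exposure. Normalise to the median of a 10 s baseline, drop voxels that fall from the outset, and average the rest in 0.25–0.5 mm shells shaped like the focus. Take the innermost shell's turn as the probable onset, and count shells as lesioned where the rise breaks away from an exponential heating curve before switch-off. Not every lab sees this pattern, so section your first brains and check that those shells match the damage.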